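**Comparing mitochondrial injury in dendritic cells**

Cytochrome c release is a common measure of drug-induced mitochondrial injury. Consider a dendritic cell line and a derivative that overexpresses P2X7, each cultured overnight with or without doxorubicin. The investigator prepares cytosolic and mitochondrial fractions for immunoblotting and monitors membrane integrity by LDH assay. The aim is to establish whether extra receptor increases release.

Unequal P2X7 activity in vesicle-shedding cells makes the cytosol an uncertain guide. Limited evidence from microglia suggests that the receptor promotes export of cytochrome c in microvesicles, which can erase or reverse a cytosolic difference.

Compare mitochondrial depletion instead. For each line, calculate 100 × (1 − m_treated/m_untreated), where m is mitochondrial cytochrome c divided by a stable mitochondrial marker. To learn whether dendritic cells also export the protein, spin cell-free medium at 10,000 × g and immunoblot the pellet, even when LDH indicates intact membranes.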